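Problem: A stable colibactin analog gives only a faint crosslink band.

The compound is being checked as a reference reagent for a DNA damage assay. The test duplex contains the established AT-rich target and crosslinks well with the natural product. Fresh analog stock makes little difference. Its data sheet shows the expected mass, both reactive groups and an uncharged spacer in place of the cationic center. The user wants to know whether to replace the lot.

The missing cationic center matters here because it helps select the site. It plausibly attracts the molecule to AT-rich minor grooves while excluding guanine amino groups. Without it, the remaining scaffold may prefer GC-centered DNA, so a good lot can fail your only positive control.

Before reordering, test matched single-site duplexes with one or two GC replacements in the center, at the reacting positions and in the flanks. The doubly substituted center is especially informative. Run both agents below saturation of their respective best substrates. For each denaturing gel lane, calculate crosslinked signal divided by the sum of crosslinked and uncrosslinked signal, and compare each agent's rank order.

Strong crosslinking at a site colibactin rejects means the reagent is active but unsuitable as a sequence-specific reference. If every lane is faint, look for single-strand adducts by heat depurination, piperidine cleavage and fragment analysis.

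Reversal has limited experimental support, and the spacer may not be the only cause. Match the pH and check for cyclized isomers, which a correct mass cannot exclude.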